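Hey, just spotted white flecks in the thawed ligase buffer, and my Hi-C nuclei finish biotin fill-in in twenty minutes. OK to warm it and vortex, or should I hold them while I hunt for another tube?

Yes, warm it and vortex. White flecks in freshly thawed ligase buffer are almost always precipitated DTT, and it works fine once redissolved.

- Warm it in your hand or at 37°C for a minute or two, vortex, and repeat until clear. Avoid prolonged heating, to spare the ATP and DTT.
- Spin briefly and keep it at room temperature while you make the mix, adding the ligase last without vortexing.
- If flecks remain after five to ten minutes, or the tube has been thawed many times, find another. The nuclei can wait on ice for an hour after fill-in. Check that the replacement is standard T4 buffer with ATP, since quick ligation buffers contain PEG.

Aliquot the leftovers while they're fully dissolved, so the next prep gets a fresh tube.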